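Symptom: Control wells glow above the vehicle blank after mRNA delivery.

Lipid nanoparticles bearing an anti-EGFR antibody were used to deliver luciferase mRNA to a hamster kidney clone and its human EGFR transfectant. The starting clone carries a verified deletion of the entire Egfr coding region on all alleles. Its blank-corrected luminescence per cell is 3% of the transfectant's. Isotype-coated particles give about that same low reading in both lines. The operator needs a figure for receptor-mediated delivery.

Likely cause: This is ordinary nonspecific uptake. Lipid nanoparticles can enter cells without help from their antibody, and luciferase is sensitive enough to show it.

A low signal in hamster controls needs more investigation when the cells still make their own EGFR. An antibody against the human protein may recognize the hamster one, even if it misses mouse EGFR, so both lines would then need testing with excess free antibody. This clone has no Egfr coding sequence, which rules out that route. The matching isotype readings also indicate that transfection has left nonspecific uptake about the same.

Action: Use the starting clone as the background in the usual way.

1. Keep both readings normalized per cell and corrected for their own vehicle blanks.
2. Subtract the starting clone's value from the transfectant's value.
3. Divide by the transfectant's value to obtain the receptor-mediated share, here (100 − 3)/100, or 97%.

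Report this with the variation between independent runs. Reassess the control if you move to a host with an intact receptor gene.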